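A hasty reader sees nearly normal RNA staining and behaviour in a conditional knockout mouse and declares a brain region spared. Yet many neurons there may lack the targeted receptor. Stained neighbours probably mask them, and possibly carry the tasks. Any test satisfied by a remnant understates loss.

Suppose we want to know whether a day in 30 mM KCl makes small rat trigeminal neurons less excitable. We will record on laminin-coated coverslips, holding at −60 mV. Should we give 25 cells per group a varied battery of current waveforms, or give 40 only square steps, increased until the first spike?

One spike may also need only a remnant, so match the parts.

| Part | Mouse | Culture |
|---|---|---|
| What may dwindle | Receptor-bearing cells | Sodium current |
| Easy test | Stain or task | Abrupt step |
| False verdict | Region spared | Excitability unchanged |

In mouse and human sensory neurons, prolonged depolarization raises the current needed on slow ramps, while steps often miss the change. Ramps inactivate sodium channels, which probably explains their sensitivity. For rat cells this is a suspicion, which comparing both shapes will test.

Choose the battery. Give every cell 1 s ramps and 1 s steps. Count ramp failures as results, provided the cell still fires to a step. Then continue to four times the smallest effective step, counting spikes.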